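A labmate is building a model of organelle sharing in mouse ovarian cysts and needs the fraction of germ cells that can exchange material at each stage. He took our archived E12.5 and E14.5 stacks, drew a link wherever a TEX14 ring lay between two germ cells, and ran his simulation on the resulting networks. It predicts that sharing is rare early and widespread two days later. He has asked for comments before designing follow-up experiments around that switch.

Every link in his networks depends on TEX14, which reaches only about half of bridges by E12.5 but roughly 90% by E14.5. The missing early links could create the entire switch. He should stain new ovaries, draw links from RacGAP rings joining germ cells with TEX14 hidden, and afterward record TEX14 as each link's maturity. Keeping only double-positive links would repeat the error. He should then rerun the simulation, check cyst sizes by sparse lineage labeling, and state that staining alone cannot prove that a RacGAP-only ring is open.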